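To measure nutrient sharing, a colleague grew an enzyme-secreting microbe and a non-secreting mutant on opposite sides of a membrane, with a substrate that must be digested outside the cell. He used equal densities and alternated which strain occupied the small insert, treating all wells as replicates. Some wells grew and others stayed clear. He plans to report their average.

Such split outcomes can arise because, at equal densities, volumes set the strain ratio. Instead of averaging, group wells by non-producer volume divided by total volume. A fourfold volume difference gives 20% or 80%. For Bacillus on protein, that can separate shared growth from no measurable growth, probably because non-producers drain nutrients that producers paid to release.

Reports for other organisms conflict, and mixtures sometimes equal or outyield pure producers. He should therefore vary ratio and substrate concentration within one layout and compare yields only after each mixture plateaus.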